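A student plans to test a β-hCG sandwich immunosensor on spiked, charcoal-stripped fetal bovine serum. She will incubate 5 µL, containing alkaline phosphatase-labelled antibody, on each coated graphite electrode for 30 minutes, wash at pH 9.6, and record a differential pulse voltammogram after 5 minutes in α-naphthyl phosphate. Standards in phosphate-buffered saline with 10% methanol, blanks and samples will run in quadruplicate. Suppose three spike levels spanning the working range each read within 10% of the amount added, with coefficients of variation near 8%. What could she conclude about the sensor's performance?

Let's put the standards on one side of the board and the samples on the other. One set binds in buffer with 10% methanol, and the other binds in serum. Could methanol lower the standard signal while serum lowers the sample signal, giving us agreement by luck? It could, but antibodies generally tolerate that much methanol, and both liquids are washed away before the enzyme reaction. We would also need two sizeable effects to match at all three levels. That is unlikely, and even then the calibration would work for this serum. The wash also removes soluble electroactive compounds and most serum phosphatase, with serum blanks showing any remainder.

Now we ask how far this serum represents a patient's. It gives us a realistic protein load without endogenous hCG, which suits a recovery test. However, stripping removes many small molecules, and bovine serum cannot challenge the antibodies with human luteinising hormone, human heterophilic antibodies or the natural mixture of hCG forms. Those can matter greatly in individual patients, so they limit the scope of our claim while leaving these recoveries intact.

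She could conclude that the sensor measures added β-hCG in stripped fetal bovine serum with recoveries of 90 to 110% and repeatability near 8% across the tested range. With four electrodes, each mean has a standard error of roughly 4%, so we can exclude a large net matrix bias against her buffer standards. That is a sound analytical proof of concept, and clinical accuracy would next require human sera compared with an established assay.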